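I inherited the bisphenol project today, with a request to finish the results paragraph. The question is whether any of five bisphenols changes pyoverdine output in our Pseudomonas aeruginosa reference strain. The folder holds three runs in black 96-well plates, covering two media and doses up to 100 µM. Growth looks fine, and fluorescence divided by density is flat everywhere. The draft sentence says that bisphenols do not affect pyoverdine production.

What never varied here? Every culture grew in a well. If oxygen was already restricting pigment in the controls, I could be missing anything from a modest drop to most of the output, in both media. A fourth plate run wouldn't tell me.

I need flasks, with 5 mL in each 50 mL Erlenmeyer at about 180 rpm. I'll take all five compounds at 100 µM, checking that growth stays normal, in one of the original media. Plates will run beside them with the same starters, solvent and temperature. That means three biological replicates and separate solvent controls for each vessel, plus growth curves to align the harvests.

I'll subtract compound-only blanks, normalize fluorescence to density and put a confidence interval on treated/control for each format. Dimmer plate controls would hint at a limiting vessel.

If both intervals exclude a meaningful shift, the sentence stays, with conditions added. If only flasks respond, I'll report both and run doses there. The evidence for masking is slim, so either could happen. I won't name oxygen as the cause without varying fill volume.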